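Microsome incubations are used to find how fast liver enzymes consume a drug, judged by how much disappears. Hydrophobic compounds can also be lost without metabolism, in amounts that vary inexplicably between preparations. Correcting one preparation with another's control can make that loss look like enzyme activity.

Absorbance is used to follow the decay of Prussian Blue nanoparticles. Moving them from water to neutral buffer also causes an immediate, reversible drop, so a water reference exaggerates the decay. In both methods two things feed one number, and the reference fails to reproduce the unwanted one.

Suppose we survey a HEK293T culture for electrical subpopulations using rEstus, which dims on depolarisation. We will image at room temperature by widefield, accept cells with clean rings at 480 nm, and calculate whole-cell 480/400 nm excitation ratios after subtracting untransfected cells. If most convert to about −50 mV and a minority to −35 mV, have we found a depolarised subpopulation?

Again one number is assigned to one source, and anything else feeding it will inflate it. Here the number is brightness at 400 nm, and the counterpart of non-metabolic loss is sensor in internal compartments. These ignore surface voltage and, probably through acidity, can be bright at 400 nm behind a clean 480 nm ring. Untransfected cells, like the water reference, miss the effect. About 20% extra in the denominator would explain the whole subpopulation.

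No separate reference matches each cell's internal load, so exclude it before drawing conclusions:

1. Trace a narrow band on each cell's rim at 480 nm.
2. Overlay it at 400 nm and remove portions touching internal spots.
3. Calculate the background-corrected ratio from identical pixels in both channels.
4. Calibrate on clamped cells with the same selection rule, optics and bath pH.
5. Check that 1 µM gramicidin clusters cells near 0 mV.
6. Accept the subpopulation only if it remains in the membrane-only values from untreated cells.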